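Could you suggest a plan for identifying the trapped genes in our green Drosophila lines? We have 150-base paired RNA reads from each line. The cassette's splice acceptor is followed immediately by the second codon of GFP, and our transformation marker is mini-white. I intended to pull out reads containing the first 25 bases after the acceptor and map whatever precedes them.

Your search is suitable. Queries taken from just after an acceptor can fail when an IRES or long linker lies before the reporter, because splicing farther downstream can discard the query sequence and leave fluorescence intact. Your acceptor leads directly into GFP, so those 25 bases are already reporter coding sequence, and there is no intervening segment to lose.

1. Check that the query has no match in the fly genome, then search for it and its reverse complement.
2. Keep pairs whose mate maps within GFP.
3. Remove the GFP portion of each junction read and align the upstream portion to the genome. Set aside fragments too short to map uniquely.
4. Group the alignments by endpoint, which should be a host splice donor. Since your GFP has no start codon, expect the host coding sequence to join it in frame.
5. Use genomic flanking PCR to confirm that the cassette sits downstream of that exon and points in the direction of transcription.

Report the gene, donor exon and supporting read count for each line.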